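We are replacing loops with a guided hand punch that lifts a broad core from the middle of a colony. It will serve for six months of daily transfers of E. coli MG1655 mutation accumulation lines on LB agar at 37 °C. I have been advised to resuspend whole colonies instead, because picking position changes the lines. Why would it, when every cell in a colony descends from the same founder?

The cause is unsettled, but the effect is established in your system. Repeated large picks from the center give lines that grow more slowly and withstand heat and ethanol better than lines from the edge, and the differences persist through freezing and regrowth. Your punch takes just such a pick.

Sharing a founder does not mean sharing an environment, because a growing colony develops nutrient and oxygen gradients. One possibility is that the edge selects for fast growth while the center selects for stress survival. Another is that starved central cells acquire more or different mutations. In that case, mixing would dilute their contribution without excluding it. Under either explanation, it standardizes sampling by drawing cells in proportion to their abundance.

Set the coring punch aside, and expect growth rates between those of center and edge lines. Mark each plate before spreading, and take the colony nearest the mark at the same age every day. Lift all of it into PBS, mix thoroughly, and plate a dilution that gives separate colonies.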